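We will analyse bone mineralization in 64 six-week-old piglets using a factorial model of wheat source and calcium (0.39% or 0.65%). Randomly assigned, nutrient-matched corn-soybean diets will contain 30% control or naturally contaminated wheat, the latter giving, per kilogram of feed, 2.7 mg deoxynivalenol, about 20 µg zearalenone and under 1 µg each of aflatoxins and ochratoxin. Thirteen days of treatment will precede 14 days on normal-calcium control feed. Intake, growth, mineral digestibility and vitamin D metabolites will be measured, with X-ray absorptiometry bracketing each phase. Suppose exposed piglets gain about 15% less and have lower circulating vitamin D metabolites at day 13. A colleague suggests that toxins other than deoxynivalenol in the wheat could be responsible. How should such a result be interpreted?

I'll compare each toxin with the level at which it matters. Deoxynivalenol at 2.7 mg/kg is three times the European guidance value for pig feed, and well within the range that depresses intake and growth. Zearalenone at 20 µg/kg is a fifth of the piglet guidance value, and its effects are mainly oestrogenic. Aflatoxins and ochratoxin would need to be roughly a hundredfold higher or more to slow growth this much. Unmeasured Fusarium metabolites can't be strictly excluded, but the likeliest companions include modified forms of deoxynivalenol itself, and I need no additional toxin to explain a 15% loss.

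I also wonder whether the vitamin D change is direct. Piglets that eat less consume less vitamin D, calcium and phosphorus, which could plausibly contribute. That would still be a consequence of deoxynivalenol. The intake records will help, although separating the routes cleanly would take pair-feeding.

I would interpret the reduced gain and lower metabolites as effects of the contaminated wheat, most probably caused by deoxynivalenol, with the measured co-contaminants too scarce to be credible explanations. I would report their concentrations, examine the wheat-by-calcium interaction and recovery, and stop short of claiming a direct action on vitamin D metabolism.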